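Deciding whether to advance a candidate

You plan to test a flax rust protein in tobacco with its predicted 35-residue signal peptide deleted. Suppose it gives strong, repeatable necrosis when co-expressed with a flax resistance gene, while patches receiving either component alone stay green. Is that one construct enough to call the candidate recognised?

Necrosis in this assay arises when an expressed protein activates its matching receptor inside the leaf cell. Construct choice misleads when a real rust effector gives little or no response, as can happen after removal of a long predicted signal peptide or, in flax, at full length. Here the construct gives a strong response that requires the receptor. It therefore retains the residues needed for recognition and accumulates well enough to act. Record the candidate as recognised and advance it with the construct you have.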